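Some influences show themselves only when another condition is met, so a test that omits that condition underrates them.

Flatworms depleted of glia, the support cells of nerves, move away from light nearly normally when rested. After sustained shaking under a lamp, they lag or fail while normal worms cope, possibly because glia clear the waste of prolonged activity.

Syrian hamsters given cold, short days and ample food take months to hibernate. Gradually reduce the food after acclimation, and they begin much sooner. A brief look at well-fed hamsters, like one at rested worms, misses something real.

**Exercise**

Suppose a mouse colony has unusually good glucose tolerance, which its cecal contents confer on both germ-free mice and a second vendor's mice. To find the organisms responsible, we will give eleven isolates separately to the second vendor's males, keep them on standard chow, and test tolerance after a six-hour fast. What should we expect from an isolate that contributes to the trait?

**Solution**

Moving from a community to one member removes conditions on which that member's effect may rest. The purchased mouse resembles the rested worm or the fed hamster, with the donor's other bacteria as the omitted ingredient. The resemblance is one of logic only, and poor engraftment could also weaken the response. A real contributor may thus give a partial effect or none, and be labelled irrelevant.

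Success with whole contents validates neither recipient for single isolates. Screen in the donor colony, where partners may survive treatment or regrow. Pilot vancomycin at 0.25 g/L in drinking water for two weeks, requiring that the trait disappear and remain absent after withdrawal. Then gavage one isolate per group for eight days. Give saline to untreated and antibiotic-only mice of that colony. A contributing isolate should move tolerance from the antibiotic-only level toward the untreated level.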